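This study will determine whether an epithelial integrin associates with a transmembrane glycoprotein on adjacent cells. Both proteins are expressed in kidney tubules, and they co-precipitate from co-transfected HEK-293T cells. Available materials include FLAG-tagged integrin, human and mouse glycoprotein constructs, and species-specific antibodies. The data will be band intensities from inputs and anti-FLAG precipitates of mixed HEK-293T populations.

The primary condition will combine cells expressing integrin plus human glycoprotein with cells expressing mouse glycoprotein. Integrin-only cells mixed with mouse-glycoprotein cells will be the comparator. The comparator cannot exclude intercellular association by itself, because the integrin may require glycoprotein in its own membrane.

Endogenous glycoprotein will be checked beforehand, and integrin and mouse glycoprotein expression will be matched between conditions. Populations will be mixed 24 hours after transfection and lysed 48 hours later.

The outcome is R = precipitated mouse glycoprotein / recovered integrin. Human glycoprotein will be blotted but not scored, since it may originate in the integrin's own cell.

A positive R must exceed two controls: the primary condition with empty-vector neighbours, and its two populations grown apart and combined as lysates. The primary condition without integrin must show no mouse band.

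A positive confined to the primary condition will support dependence on same-cell glycoprotein, a possibility with limited precedent. Two positives will mean added glycoprotein is dispensable. Two negatives will be reported as undetected under these conditions. Direct binding and physiological necessity will not be inferred.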